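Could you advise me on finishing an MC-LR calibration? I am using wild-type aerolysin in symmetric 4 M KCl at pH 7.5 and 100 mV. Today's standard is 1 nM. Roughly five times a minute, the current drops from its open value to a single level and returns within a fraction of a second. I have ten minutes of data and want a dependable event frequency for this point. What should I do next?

Aerolysin captures microcystins efficiently and retains them for a long time, so a low count can mean either an occupied pore or an empty one. Occupancy becomes troublesome with excess analyte, such as micromolar MC-LR, or with hydrophobic congeners at low voltage. Overloaded pores show two-level blockades that often fail to end.

Your pore reopens promptly after each single-level event, as expected at 1 nM, far below the usual 50 nM for MC-LR. Molecules are simply arriving rarely. Keep the concentration and voltage, and record for longer.

At five events a minute, passing 500 takes a little over 100 minutes, so allow about two hours of recording. Include at least three pores, and run a blank under the same conditions.

Calculate each blockade as 100 × (I₀ − I)/I₀, with I₀ the open current and I the blocked current, and confirm that the population lies within 40–60%. Fit an exponential to the intervals between events. The reciprocal of its time constant is your frequency. Compare it with the blank and plot it with the variation between pores.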